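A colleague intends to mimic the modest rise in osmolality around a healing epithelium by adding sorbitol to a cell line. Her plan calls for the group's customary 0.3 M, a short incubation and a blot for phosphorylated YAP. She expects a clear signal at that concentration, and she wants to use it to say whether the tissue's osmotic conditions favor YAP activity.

The 0.3 M comes from habit, with no tissue measurement behind it. It adds about 300 mOsm/kg, roughly triple the rise in a regenerating mouse colon.

A clearer band is no help if it moves in the wrong direction. At the colon's level of 0.1 M, HeLa cells lose YAP phosphorylation within 20 minutes in an OXSR1-dependent response, whereas HEK293T cells gain it at 0.4 M. Whether dose alone makes the difference is unsettled.

She should subtract the healthy tissue's osmolality from the injured tissue's and add 1 mM sorbitol for each mOsm/kg of difference. Because laboratories report differing outcomes, she should also expose her line to 0, 0.1, 0.2 and 0.4 M for 20 minutes, with density and serum held equal, and normalize phospho-S127 to total YAP. Any statement about activity needs CTGF or CYR61 transcripts as well, since YAP can reach the nucleus under strong stress despite added phosphorylation.

The plan should go ahead with the calculated concentration as its main condition.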